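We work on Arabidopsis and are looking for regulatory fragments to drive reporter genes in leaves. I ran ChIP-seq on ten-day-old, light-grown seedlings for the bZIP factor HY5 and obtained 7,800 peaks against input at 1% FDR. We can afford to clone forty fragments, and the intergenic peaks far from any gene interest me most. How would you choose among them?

Most transcription factors bind chiefly where DNA is accessible, while spurious ChIP peaks can appear in closed chromatin too. A strict FDR can still leave a quarter or more of calls there. They tend to be remote from promoters and to fail retesting, so your favorite category is the likeliest to waste clones.

Begin with a DNase map of light-grown seedlings of similar age. ATAC-seq should be a workable substitute, but avoid dark-grown material, because light changes accessibility. Narrow every peak to the 250 bp with the highest enrichment, and shortlist it only if that stretch directly overlaps an open region. Then rank the intergenic survivors by enrichment and choose your forty.

I cannot say how large the gain will be in plants, so check before cloning. Excluded peaks should contain far fewer HY5 motifs. In two independent ChIPs, measure about twelve randomly chosen loci apiece from shortlisted peaks, excluded peaks, and open regions lacking peaks. If excluded loci frequently show twofold qPCR enrichment over negative controls, question the map or the assumption that HY5 needs open DNA.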